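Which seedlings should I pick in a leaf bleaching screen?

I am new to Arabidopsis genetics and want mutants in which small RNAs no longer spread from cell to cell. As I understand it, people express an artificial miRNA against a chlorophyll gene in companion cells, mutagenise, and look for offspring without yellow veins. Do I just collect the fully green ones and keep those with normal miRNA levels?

You could miss good mutants at both steps. With companion-cell expression from SUC2, primary plasmodesmata and the phloem can keep veins yellow even when local spread is impaired.

Start with ATML1 driving the miRNA in the epidermis, so that bleaching requires travel across secondary plasmodesmata. Collect seedlings whose blades are somewhat greener, as full recovery is unlikely. The best candidates still silence the target within the epidermis.

Before rejecting one for low miRNA, compare its mesophyll/epidermis miRNA ratio with the parent's. A drop suggests that transport is affected.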